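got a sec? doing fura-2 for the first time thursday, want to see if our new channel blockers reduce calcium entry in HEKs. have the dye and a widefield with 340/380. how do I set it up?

The simplest setup is calcium add-back, comparing blocker with vehicle on separate coverslips. I'll assume store-operated entry here. For a transfected channel, swap thapsigargin for its agonist (or high potassium if voltage-gated) and include untransfected cells.

Plate the HEKs on poly-lysine-coated glass to reach about 60% confluence by Thursday. Check that your dye is the AM ester, then load at 2 µM with 0.02% Pluronic in HEPES-buffered saline for 30 to 45 minutes at room temperature in the dark. Wash and leave 20 minutes for de-esterification.

Use an objective that transmits 340 nm and collect emission around 510 nm. Start at 50 to 200 ms exposures with 2x2 binning, taking a pair every two or three seconds, and keep the settings fixed. When calcium rises, 340 should go up and 380 down.

Record two minutes of baseline, switch to calcium-free saline with 0.5 mM EGTA, and add 1 µM thapsigargin. Once that transient settles, in about ten minutes, switch to 2 mM calcium without EGTA. The second rise is entry. Add the blocker five minutes beforehand and keep it in the add-back solution. If potency is unknown, start at 1 and 10 µM, with matched DMSO around 0.1%. Include a known inhibitor, such as 10 µM BTP2 preincubated for 20 to 30 minutes.

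Before the real runs, image each blocker at its top concentration on cells without dye at both wavelengths. Many drug-like compounds fluoresce under UV, which can shift the ratio and mimic block. Watch too for an instant drop in the raw signals on addition to loaded cells, which suggests absorption. If a compound interferes, use Fluo-4 or Cal-520 instead.

Subtract background from each channel before calculating 340/380, then compare the initial slope and peak after add-back. Aim for 30 or more cells per coverslip and three coverslips per condition, repeated on other days. You don't need to calibrate to absolute calcium for this.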